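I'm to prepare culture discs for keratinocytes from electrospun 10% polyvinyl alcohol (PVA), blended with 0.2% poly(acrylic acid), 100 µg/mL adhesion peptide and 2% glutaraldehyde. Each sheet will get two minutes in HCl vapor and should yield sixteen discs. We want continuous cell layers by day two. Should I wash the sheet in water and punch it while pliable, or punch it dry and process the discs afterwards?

PVA dissolving would be the obvious fear, but acid curing with glutaraldehyde crosslinks it. What nags me is that an ingredient which was only stirred in has to outlast a bath meant to extract things. Baths take whatever is poorly held, while the sturdy framework goes on looking fine. Briefly fixed rice leaves can come out of clearing solution whole but with their fluorescent protein signal gone, possibly because the fixative penetrated badly.

My framework is the fiber, and curing doesn't secure its peptide, which leaches over a day in water. I'd get tidy discs that hold cells no better than plain PVA, and I'd blame the choice of peptide.

So I'll punch dry, though that helps only if the right liquid comes next. For reasons nobody knows, the peptide stays, without separate coupling, when the first soak is strong base. I'll keep the discs under vacuum, then put them directly into 1 M NaOH (corrosive) for 12 hours at room temperature. Only then will I wash with medium, until its pH stays at that of fresh medium.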